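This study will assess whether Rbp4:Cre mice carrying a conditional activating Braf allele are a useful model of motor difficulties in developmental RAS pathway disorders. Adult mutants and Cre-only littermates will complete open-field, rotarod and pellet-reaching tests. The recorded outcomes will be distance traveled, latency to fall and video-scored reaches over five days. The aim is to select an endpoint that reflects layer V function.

Liver status will be analyzed first, because this driver also recombines there. When it activates MEK1, directly downstream of BRAF, mice have enlarged livers and may die under ordinary mild food restriction. We cannot assume that Braf behaves identically, so we will measure hepatic recombination and liver-to-body weight ratio in a few animals per genotype at testing age.

Reaching data will be collected without chronic restriction. After a week of home-cage sucrose pellets and two days each of habituation and shaping, both genotypes will have one 5-minute session daily following a 2-4 hour fast, piloted at two hours. Body condition will be recorded daily. Illness will halt fasting and prompt veterinary review, and deaths will prompt necropsy.

The primary outcome will be successes per attempt among mice with at least 20 shaping reaches. We will tabulate attempts and exclusions by genotype and confirm learning in controls.

Reduced distance will be reported beside rotarod results as lower spontaneous activity, potentially systemic. Littermates cannot separate liver from cortex, so distance will qualify as a layer V endpoint only if brain-restricted activation reproduces the effect.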